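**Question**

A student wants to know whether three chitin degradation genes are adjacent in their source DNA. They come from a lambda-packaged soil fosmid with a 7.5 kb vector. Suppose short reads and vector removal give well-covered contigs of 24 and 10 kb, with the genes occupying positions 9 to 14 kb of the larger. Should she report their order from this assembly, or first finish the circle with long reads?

**Model answer**

A clone yielding two pieces may be two units counted as one. Ligation can place two inserts between two full backbones, which short-read assembly and vector removal then hide. The total here would be 49 kb, so packaging permits it, and this clone could be such a construct.

That causes a false conclusion only when a claim reaches from one contig to the other, because those genes might come from different organisms. All three of her genes sit well inside the same contig. Their order and spacing are identical whether the smaller contig is a continuation or a stranger. She should therefore annotate the 24 kb contig and report the three genes' order from the existing assembly, without further sequencing.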